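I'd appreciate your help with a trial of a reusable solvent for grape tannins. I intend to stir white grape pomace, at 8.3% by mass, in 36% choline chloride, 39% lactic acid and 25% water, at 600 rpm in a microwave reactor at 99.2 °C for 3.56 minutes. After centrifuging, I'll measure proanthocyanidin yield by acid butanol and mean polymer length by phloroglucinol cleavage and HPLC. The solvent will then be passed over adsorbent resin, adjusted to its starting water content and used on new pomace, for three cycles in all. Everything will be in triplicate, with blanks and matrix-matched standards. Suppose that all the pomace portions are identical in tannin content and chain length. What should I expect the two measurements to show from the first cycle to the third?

Since the pomace is identical, any trend must come from differences between fresh and recycled solvent. One possibility is esterification of choline by lactic acid, which restoring the water content would not immediately undo. To matter, it would have to consume a substantial share of the acid. However, 100 g of solvent contains about 1.4 mol of water against 0.43 mol of acid and 0.26 mol of choline, which limits conversion, and the three extractions total under eleven minutes at temperature. Some ester will form, but even a 10% loss of free acid would shift the pH by only roughly 0.05 units.

A second difference is what the resin leaves behind. Sugars from white pomace will largely pass through, adding perhaps a few percent by mass per cycle, which may slightly increase viscosity and reduce extraction. Some tannin may also escape capture. If 10% did, later yields would read about 10% high, enough to hide a small decline. Standards in fresh solvent would not correct this, but a blank of each cycle's regenerated solvent, run without pomace through both assays, would. The planned blanks and matched standards should therefore use that solvent.

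Hot acid can also cleave interflavan bonds, so the measured length need not equal the native length. This bias should largely cancel between cycles, because each fresh portion receives the same brief heating at nearly the same acidity. Only carried-over tannin is heated repeatedly, and it should be a minor fraction.

Both measurements should therefore stay broadly similar from the first cycle to the third. Blank-corrected proanthocyanidin yield is likely to be level or modestly lower, by roughly 10% or so, and mean polymer length should change little. Solvent reaction is unlikely to prevent reuse over three cycles, and the trial is sound as planned.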